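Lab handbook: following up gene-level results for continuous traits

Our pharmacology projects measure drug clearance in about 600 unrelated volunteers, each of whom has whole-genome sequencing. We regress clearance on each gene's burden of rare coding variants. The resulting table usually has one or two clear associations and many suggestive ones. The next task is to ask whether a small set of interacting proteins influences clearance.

1. Convert all p-values to Benjamini–Hochberg q-values and retain network genes below 0.5. A cutoff of 0.05 sacrifices real contributors, and local false discovery rate inflections give unreliable boundaries.
2. When fewer than 20 remain, as is usual, use the 20 highest-ranked network genes. Weak tests still rank usefully, and shorter lists may not run.
3. Resist rounding up to 50 or 100. The added noise can account for over half of the genes returned.
4. Run HotNet2 with −log p as heat on your list and zero elsewhere. It narrows that list by connectivity and seldom recovers anything you omitted.
5. Record the output for all four δ values, because none is known to be best.
6. Examine each member's carriers and record lone strong hits too, since modules can contain bystanders and miss isolated genes.
7. Shuffle covariate-adjusted clearance values and repeat from the regressions onward. The rule comes from simulated exomes, so it needs checking here, and highly polygenic traits may need longer lists.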